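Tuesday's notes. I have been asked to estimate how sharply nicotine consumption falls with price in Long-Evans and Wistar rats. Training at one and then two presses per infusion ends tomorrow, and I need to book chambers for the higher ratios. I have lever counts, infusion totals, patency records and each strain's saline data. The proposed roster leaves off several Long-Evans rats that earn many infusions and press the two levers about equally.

What catches my eye is how much nicotine the omitted rats take. Cheap infusions may give them no reason to choose a lever. Without them, my curves would describe only early discriminators, and Long-Evans acquisition could look too low.

I'll book every patent rat whose intake exceeds the upper 95% confidence limit of its strain's concurrent saline mean. Any that first reach 2:1 active to inactive over three escalation sessions will count as late acquirers, with no second intake test. Support for this is limited, so I'll fit demand with and without them.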